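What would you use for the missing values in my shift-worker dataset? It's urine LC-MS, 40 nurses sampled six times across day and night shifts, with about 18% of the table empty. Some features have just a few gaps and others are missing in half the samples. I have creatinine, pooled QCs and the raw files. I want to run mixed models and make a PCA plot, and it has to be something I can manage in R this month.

I'd recover what you can from the raw files, then use different approaches for the models and the PCA. Start with gap filling, using fillChromPeaks in xcms or your original software's equivalent, since many gaps are just missed peaks. Inspect about 20 by eye, including the most dilute urines, where filling can return numbers for noise, and plot missingness against intensity, creatinine and run order. Gaps in weak features and dilute urines suggest detection limits, while gaps in strong features suggest alignment or integration problems.

Next, correct drift with the pooled QCs and remove features with a QC CV above 30% or a large blank signal. Keep those present in at least 80% of either day or night samples, so that shift-specific compounds survive. Normalize with probabilistic quotient normalization and log2 transform, keeping creatinine normalization as a sensitivity check. Don't fill gaps with a constant before normalizing, because dilution correction will turn it into apparent differences. Both methods do the same to filled noise or any signal that doesn't dilute with the urine. So if creatinine differs by shift or time, first plot raw intensities against it on log axes within those groups. A slope near one supports normalizing, while clearly flat features should be dropped or examined separately without it.

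For the mixed models, leave occasional gaps as NA and use lmerTest, starting with y ~ shift + time + (1 | nurse), then apply Benjamini-Hochberg correction. Choose the time term carefully, since clock time and shift may be confounded. Dropping values below the detection limit tends to shrink effects, so where those are common, use QRILC from imputeLCMD on the logged data before normalization, and see whether your hits hold both ways. Those imputed values don't track dilution either, so confirm hits that depend on them with a censored model in brms, which is more rigorous and manageable for a few key features.

Analyze the half-missing features that fail the filter as detected or not, using a logistic mixed model with glmer and log creatinine as a covariate. Treat those results as exploratory.

For the PCA, use the well-detected features, autoscale, and run ppca or nipals in pcaMethods, both of which accept gaps. Check that the QCs cluster and that the picture resembles one made from complete features only. Differences between nurses will probably dominate, so make a second plot after subtracting each nurse's mean, which often reveals the shift pattern.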